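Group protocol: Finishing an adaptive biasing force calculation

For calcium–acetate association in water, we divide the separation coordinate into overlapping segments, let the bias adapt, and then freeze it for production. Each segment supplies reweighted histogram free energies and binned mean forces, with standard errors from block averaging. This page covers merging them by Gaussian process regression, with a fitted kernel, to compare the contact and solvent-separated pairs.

A sharp contact well beside a gentle tail is hard for any single length scale to describe. Block errors exclude that mismatch, so treating them as the whole noise can collapse the length scale and distort both wells.

1. **Infer two noise variances** to absorb the mismatch. Set C = K + blockdiag(σf²I, σd²I) plus jitter, with σf for energies, σd for forces, and K their joint squared-exponential covariance.
2. **Use broad normal priors** on the logs of both noises, amplitude and length scale, so noise can exceed sampling error.
3. **Remove arbitrary segment zeros** using P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H flags each energy's segment and vanishes for forces.
4. **Sample all four parameters,** because optimizing understates uncertainty. For data y, run No-U-Turn chains to convergence on ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus log priors.
5. **Average the profiles,** adding within-draw and between-draw covariances to retain both uncertainties.
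6. **Verify the outcome,** since evidence for this design is lacking. Look for multiple modes or tiny length scales, and compare with directly integrated forces where sampling is good.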